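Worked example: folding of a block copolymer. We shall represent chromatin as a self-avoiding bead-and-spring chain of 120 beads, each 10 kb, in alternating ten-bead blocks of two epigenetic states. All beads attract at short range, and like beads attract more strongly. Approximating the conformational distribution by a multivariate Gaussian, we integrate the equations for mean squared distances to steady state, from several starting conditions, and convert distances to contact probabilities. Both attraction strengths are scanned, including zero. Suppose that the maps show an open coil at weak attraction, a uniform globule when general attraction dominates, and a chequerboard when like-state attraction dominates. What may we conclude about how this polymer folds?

The Gaussian approximation describes each steady state by a single set of mean squared distances. A real chain might instead alternate between distinct conformations, and one Gaussian cannot represent that mixture. This matters most near transitions, where the approximation can shift boundaries or make a gradual change appear abrupt.

Could it have invented the three regimes? That is unlikely, because they appear where different interactions clearly dominate, and each follows from the balance of energy and entropy. The zero-attraction case supplies the coil reference, while the different starting conditions help expose alternative steady states. Moving the boundaries would leave the qualitative picture intact.

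At weak attraction, conformational entropy and self-avoidance keep the chain open, so contact probability falls steeply with separation along it. When general attraction dominates, the chain collapses with little regard to bead identity, mixing the two states in a uniform globule. When like-state attraction dominates, beads gain energy by gathering with their own kind. Each 100 kb block contacts itself and other blocks of the same state preferentially, and because the states alternate, the map becomes a chequerboard. This is microphase separation.

We may conclude that this 1.2 Mb model polymer has coil, globule and microphase-separated regimes, selected by the two attraction strengths. General attraction chiefly controls compaction, and like-state attraction controls segregation. Within the model, preferential attraction between like states is sufficient to produce compartment-like contact patterns.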